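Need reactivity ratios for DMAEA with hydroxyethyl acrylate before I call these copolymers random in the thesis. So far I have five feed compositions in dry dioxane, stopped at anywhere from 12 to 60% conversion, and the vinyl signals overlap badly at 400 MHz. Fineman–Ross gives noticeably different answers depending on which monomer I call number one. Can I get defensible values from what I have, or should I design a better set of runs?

You may get provisional values, but I would run a better set for the thesis. Fineman–Ross depends on labelling and assumes low conversion, so drop it. Fit the integrated Mayo–Lewis equation by nonlinear least squares, using measured conversions and compositions from purified polymer's side-chain signals, and report a 95% joint confidence region.

For the new runs, use about 20, 50 and 80 mol% DMAEA in duplicate, sampling six to eight times up to roughly 70% conversion. Measure both monomers by GC against an internal standard to avoid the vinyl overlap, or use quantitative carbon NMR. Mix just before starting, since the hydroxyl monomer can transesterify with DMAEA.

I would expect both ratios near one. If the confidence region is tight around that, "random" is justified. Otherwise, write "statistical".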